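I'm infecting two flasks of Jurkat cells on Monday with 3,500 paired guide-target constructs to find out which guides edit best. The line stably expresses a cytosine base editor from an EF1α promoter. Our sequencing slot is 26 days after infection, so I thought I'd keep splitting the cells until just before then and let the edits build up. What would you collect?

Freeze pellets on days 10, 14 and 17, and let those wait for the sequencer. Beyond roughly three weeks, even well-covered cultures can show less editing and poorer replicate agreement, possibly because weakly editing cells grow faster.

Those dates come from a single cell line, so check them in Jurkat with pellets from days 3, 6, 21 and your final passage. Plot mean editing at positions 4–8, and find the stretch near the maximum where flasks and adjacent days agree. Across that stretch, calculate summed edited reads / summed total reads for each guide and position, separately for each flask.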